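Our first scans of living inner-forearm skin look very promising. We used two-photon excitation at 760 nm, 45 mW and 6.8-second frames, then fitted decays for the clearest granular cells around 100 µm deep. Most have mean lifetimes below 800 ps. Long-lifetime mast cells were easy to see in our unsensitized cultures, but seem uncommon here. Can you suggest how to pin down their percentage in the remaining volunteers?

Your clearest cells are probably a biased sample. Living dermis reverses the culture ranking, leaving long-lifetime cells only about 40% as bright as short-lifetime ones. This is a single-instrument estimate, so compare your own groups at similar depths.

Stay at 45 mW and measure binned counts from faint long-lifetime cells in collagen gaps. Acquire for 6.8 seconds × photons needed / photons measured, expecting nearly triple what bright cells require. Lower the detection cutoff to include them. Accept the percentage when still longer, more permissive rescans no longer increase it.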